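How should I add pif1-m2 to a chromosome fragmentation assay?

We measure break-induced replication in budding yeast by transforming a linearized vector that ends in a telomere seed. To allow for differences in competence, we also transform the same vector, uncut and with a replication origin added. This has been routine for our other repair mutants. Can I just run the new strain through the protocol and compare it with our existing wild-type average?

Best answer: Change the control plasmid first, and then rerun wild type with it.

Your circle looks independent of genotype because it needs no repair. However, a circle retaining the telomere seed can give no colonies in pif1-m2 cells that accept an ordinary centromeric plasmid. You cannot divide by zero, and dividing by an artificially small count could hide a repair defect. Heavier plating is unlikely to save you.

Pick a CEN/ARS plasmid with your marker and no telomeric DNA. From each batch of competent cells, transform one aliquot with 100 ng of it and another with 100 ng of linear vector. Correct each count for the fraction plated, and divide linear by circular. Do at least three independent experiments. Retire the old average from this comparison, since a control that transforms better lowers every ratio.

The evidence covers just one vector in S288C, so try both circles side by side. If both fail, check competence and selection. If only the seeded one fails, and only in the mutant, suspect a plasmid incompatibility, which tells you nothing about repair.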